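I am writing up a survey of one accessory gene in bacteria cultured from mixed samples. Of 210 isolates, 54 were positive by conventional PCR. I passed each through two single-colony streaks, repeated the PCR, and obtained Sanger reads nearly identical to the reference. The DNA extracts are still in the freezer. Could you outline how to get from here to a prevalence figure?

Conventional PCR turns both abundant and minute amounts of template into bands with the right sequence. Minute amounts can remain after even five streaks, so your 54 may include many noncarriers.

Thaw the extracts and use qPCR with quantified standards to determine target copies per copy of a single-copy chromosomal gene. Count isolates at roughly 1 or above, and divide that count by 210. Report those around 0.001 or below separately as trace signals. Because these limits rest on little evidence, sequence the genomes of intermediate isolates and a few from each group to see whether the gene is there.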